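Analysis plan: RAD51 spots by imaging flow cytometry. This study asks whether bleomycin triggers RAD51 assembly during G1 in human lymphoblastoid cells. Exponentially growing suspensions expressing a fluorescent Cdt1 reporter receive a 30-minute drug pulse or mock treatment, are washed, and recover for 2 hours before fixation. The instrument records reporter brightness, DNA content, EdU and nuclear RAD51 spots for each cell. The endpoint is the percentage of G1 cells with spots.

The reporter gives phase only at harvest. Cells damaged in G2 or mitosis may divide during recovery, each adding two EdU-negative events to the G1 gate. Acquiring more events cannot remove this bias, so attribution will rest on cultures unable to divide.

Mock and bleomycin samples will each receive vehicle or nocodazole from 1 hour before the pulse until fixation, including in all washes and recovery medium. A pilot will identify the lowest concentration that accumulates mitoses without anaphases or telophases.

We will gate single, reporter-positive, EdU-negative, 2N interphase cells, with EdU supplied throughout. At least 200 will be scored per sample in each of three experiments. Induction equals the bleomycin percentage minus its mock percentage, calculated separately with and without nocodazole.

Retained induction will support assembly within G1, lost induction will point to damage carried through division, and partial loss will suggest both. Loss is interpretable only if S/G2 cells still form spots in nocodazole. RPA staining will assess resection. Because this design only infers division, live tracking will be used to confirm it if needed.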